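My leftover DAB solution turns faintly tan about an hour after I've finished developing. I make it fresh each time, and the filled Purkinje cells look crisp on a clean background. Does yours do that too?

I don't have a bench of my own, but that's completely normal. DAB slowly oxidizes in air and light, especially once peroxide is added, so leftovers commonly turn tan within an hour. With crisp Purkinje cells on a clean background, there's nothing to change. Keep making it fresh and put the remainder in your DAB waste.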